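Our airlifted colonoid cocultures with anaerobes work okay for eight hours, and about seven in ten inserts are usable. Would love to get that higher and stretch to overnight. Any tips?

I'd start by looking at the membrane and lowering the inoculum, since overnight runs usually strain both the epithelium's supply from below and its tolerance of bacterial growth.

1. Gently rock the basal medium, the cells' only oxygen source under anoxia. If you use Matrigel-coated 0.4 µm PET, the sheet can detach overnight even with harmless bacteria. Try 8 µm PET with a thin, dried collagen I film, anchored with aminosilane and glutaraldehyde, beneath the Matrigel. Large pores alone prevent confluence. Pilot it with your donors and bacteria-free controls, as it can raise baseline IL-8. High-pore-density 0.4 µm inserts are an easier but less certain swap.

2. Try inocula tenfold and a hundredfold lower. For a 6.5 mm insert, deliver washed bacteria in about 50 µL of buffered, pre-reduced medium, as rich broth can itself harm cells. If it acidifies, replace half at six to eight hours.

3. Screen inserts beforehand. Check the whole surface, especially the rim, and reject any that flood or have TEER well below their sisters. Noting these values will show whether your failures were weak from the start.

4. Feed basally just before starting, humidify the gas, and keep everything at 37°C. Leave out antibiotics for at least two prior feeds.

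For the next run, compare sterile anoxic inserts with your usual and reduced doses at 8 and 16 hours, recording TEER, whole-membrane coverage, apical pH and CFU. Sterile failures point to the support, oxygen supply or the rig, while dose-dependent failures suggest overgrowth without ruling out the support. If the anaerobes die instead, check for leaks with resazurin.

Should overnight remain unreliable, run eight hours live and continue with filtered bacterial supernatant, which works for questions about secreted metabolites.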